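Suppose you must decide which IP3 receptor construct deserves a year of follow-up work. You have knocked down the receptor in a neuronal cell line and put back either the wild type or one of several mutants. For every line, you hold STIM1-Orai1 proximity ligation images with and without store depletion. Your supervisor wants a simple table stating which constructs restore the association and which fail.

Every entry in that table depends on how you score a normal response. These proteins crowd into junctions, and their spots may expand while the number stays put. Score by number alone in such cells, and a successful rescue looks just like a failure. Elsewhere, numbers do rise. The disagreement between labs is unexplained, so you must test your own cells.

Set the mutants aside, then. In resting and depleted control cells, compare spot count, area and integrated intensity, and adopt the most reproducible discriminator before judging any construct.

To get those values, use identically amplified samples, subtract background, and apply a common threshold derived from single-antibody controls. Run Analyze Particles in Fiji cell by cell, without splitting or excluding large, irregular spots. Mean spot area is the positive area divided by the number of spots.

A construct earns a yes if it restores the depletion-induced change in your chosen measure across independent experiments. Put calcium entry in the next column, and investigate any disagreement before spending that year.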